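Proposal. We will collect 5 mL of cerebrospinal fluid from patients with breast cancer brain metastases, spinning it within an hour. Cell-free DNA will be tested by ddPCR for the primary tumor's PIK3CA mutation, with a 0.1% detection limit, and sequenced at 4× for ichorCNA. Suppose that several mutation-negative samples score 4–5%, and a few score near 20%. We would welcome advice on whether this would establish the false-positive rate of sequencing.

Review. This makes a measurement at one site the standard of truth for a measurement across the genome. When tests of such different scope disagree, the wider one may be reporting background, or it may be seeing something that the narrower one cannot. The disagreement alone doesn't say which.

Calling every PIK3CA-negative sample tumor-free could thus inflate the false-positive rate and discard your most informative patients. In plasma, a negative driver assay is compatible with substantial tumor signal, possibly because the shedding cells differ from those biopsied. Also in plasma, ichorCNA sometimes bottoms out near 5%, even at 6× with low-purity settings, although it often goes below 3% or to zero with tumor DNA present. Your two groups might therefore have different explanations. Whether spinal fluid behaves this way needs checking.

Please drop the assumption that the ddPCR limit caps tumor fraction, and add a measurement of the floor in this fluid. Process tumor-free spinal fluid, withheld from the reference panel, alongside patient samples whose low burden is independently established. If these also reach 4–5%, report your first group as unquantifiable. If 20% stands well clear of them, describe the second group as plausible ddPCR misses. Another copy number algorithm on the same reads would not be independent confirmation, so compare those profiles with matched tissue, any adjacent collections and the clinical course.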